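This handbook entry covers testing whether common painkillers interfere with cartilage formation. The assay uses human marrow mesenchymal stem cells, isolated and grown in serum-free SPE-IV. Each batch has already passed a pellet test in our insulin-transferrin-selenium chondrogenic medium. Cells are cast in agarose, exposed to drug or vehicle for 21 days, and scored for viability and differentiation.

1. Add 5% SPE-IV to the chondrogenic medium in every group. Without it, cells that passed as pellets can die in agarose, confounding drug toxicity.
2. Include it at every feed, because it supports survival while allowing differentiation. Albumin is not a proven replacement.
3. Near day 10, live/dead stain intact vehicle gels grown with and without SPE-IV, because the evidence for this dose comes from one laboratory.
4. Use the stem cells themselves for that check, because chondrocytes survive in agarose either way.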